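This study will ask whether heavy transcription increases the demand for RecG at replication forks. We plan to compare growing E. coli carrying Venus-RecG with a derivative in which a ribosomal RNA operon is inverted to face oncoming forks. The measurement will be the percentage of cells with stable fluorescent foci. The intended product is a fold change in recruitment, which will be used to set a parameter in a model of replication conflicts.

Baseline. Each genetic background will have a partner strain with the recG coding sequence deleted from the fusion and its expression signals retained. Untagged cells will measure autofluorescence only. They yield foci in under 1% of cells, whereas free Venus from this promoter yields apparently immobile foci in about 30% of growing E. coli. A ratio of raw percentages could therefore mostly compare two backgrounds. Because results vary among laboratories, we will measure the baseline ourselves.

Acquisition. We will confirm similar brightness within each pair and include washed stationary-phase fusion cells in salts. Settings will be identical, and scoring will be blind across at least three experiments.

Outcome. For each background, the excess is the fusion percentage minus the Venus-only percentage. It will count as fork binding only if the growing fusion surpasses both its partner and its non-replicating sample by more than replicate variation.

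Decision. We will calculate a fold change only if both backgrounds pass. Otherwise we will report the differences with their spread and leave the model parameter unassigned.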